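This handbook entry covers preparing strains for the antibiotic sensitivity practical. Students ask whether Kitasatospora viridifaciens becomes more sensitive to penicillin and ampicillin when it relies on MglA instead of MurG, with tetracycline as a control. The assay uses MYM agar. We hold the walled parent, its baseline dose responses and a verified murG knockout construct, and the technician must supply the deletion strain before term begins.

1. Select the deletion on L-phase medium (LPMA, 20% sucrose). Selection on MYM can yield nothing, although established mutants grow normally there.
2. Restreak and screen on LPMA, because murG is lost only at the second crossover.
3. Exclude intact murG by sensitive PCR, since resistant colonies can retain copies and distort the assay.
4. Transfer confirmed mutants promptly to MYM for drug testing, because prolonged osmotic stress can select wall-free variants.
5. Include parallel MYM selection plates at step 1 to check the benefit, as the supporting evidence is only qualitative.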